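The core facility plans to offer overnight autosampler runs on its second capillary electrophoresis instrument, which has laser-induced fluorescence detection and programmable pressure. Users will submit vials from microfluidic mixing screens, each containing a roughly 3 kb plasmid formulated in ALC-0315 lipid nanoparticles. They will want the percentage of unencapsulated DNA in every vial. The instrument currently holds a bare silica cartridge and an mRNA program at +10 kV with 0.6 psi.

1. **Give plasmid samples their own program.** Suppress electroosmotic flow with a dynamic neutral coating and set −10 kV with 0.6 psi. Free DNA then arrives ahead of the particles. The existing settings separate free mRNA from DNA-loaded particles but leave free plasmid inside the main peak, so every vial could look well encapsulated. These findings come from one plasmid and were judged by eye, which makes steps 4 and 5 essential.

2. **Match the cartridge and buffer.** Use a 50 µm capillary, 40 cm long and 30 cm to the detector, with 25 mM Tris at pH 8.0 and 1:10,000 SYBR Green. Dimensions affect both field and flow, and transfer to other buffers or coatings cannot be assumed.

3. **Stain consistently.** Add 10% v/v of 1:100 SYBR Green to samples and standards, since signal depends on staining.

4. **Identify the early peak.** Run plasmid alone, a spiked sample and a sample held in 10–50% v/v propanol for 10 minutes at room temperature. Both treatments should raise the peak at the plasmid position. DNA–lipid complexes might still share it.

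5. **Test recovery before loading the tray.** For each formulation, run free plasmid, intact particles and particles with two known spikes in both modes. A mode passes if a separate peak grows by the expected amounts. Separation alone does not prove accuracy.

6. **Turn off area-percent reporting.** Disruption raises fluorescence, and intact formulations with similar DNA content give different areas. As a first approach, calibrate intact and fully disrupted aliquots against their own matrix-matched standards, correct for dilution and calculate 100 × free ÷ total.

7. **Profile subpopulations separately.** Use normal polarity for this, because reversal loses that resolution.

8. **Release percentages only from a passing mode.** If both fail, change the voltage-to-pressure ratio and repeat step 5, or send the samples for an independent assay.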